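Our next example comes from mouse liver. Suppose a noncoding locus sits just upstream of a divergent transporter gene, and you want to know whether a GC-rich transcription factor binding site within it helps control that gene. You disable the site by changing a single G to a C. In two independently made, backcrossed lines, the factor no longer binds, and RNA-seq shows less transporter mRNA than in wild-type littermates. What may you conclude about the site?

The standard move is to compare gene counts and attribute the difference to lost regulation, and its weakness is that a mutation can also create something new. When you cut out a stretch of DNA, you may take away the signals that end transcription on either strand. Promoters left behind, including ones nobody has annotated, can then drive RNA into the next gene, even a divergent one. With a deletion, therefore, you would examine strand-specific coverage across the whole region in both genotypes before believing the counts.

Now look at how these mice were made. We exchanged one base in a GC-rich binding motif. We removed no segment, and the polyadenylation signals on both strands remain where they always were. No transcript has had its ending cut away, so that concern does not apply here.

We can proceed in the ordinary way. Test the replicate counts against littermates, estimate the reduction in each line, and conclude that the site contributes to normal transporter expression in liver. The lost binding and the agreement between lines both support that reading.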